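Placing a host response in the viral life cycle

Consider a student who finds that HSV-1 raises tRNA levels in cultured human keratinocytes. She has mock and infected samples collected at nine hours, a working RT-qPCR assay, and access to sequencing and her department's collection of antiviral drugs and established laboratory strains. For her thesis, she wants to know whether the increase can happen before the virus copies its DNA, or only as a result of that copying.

Most people would first try phosphonoacetic acid and then confirm with a polymerase-null virus. If induction survives a verified block, that settles the matter. Its disappearance is harder to interpret, because both treatments deprive the cell of viral templates and so of most viral RNA.

The most valuable addition is a virus that fails to replicate for another reason. An ICP4 mutant stalls earlier, yet overproduces immediate-early transcripts and can leave more viral RNA than a polymerase null. Run it beside mock, wild type, and both blocks. Include a strain with no immediate-early expression to ask whether entry suffices, and individual ICP0, ICP22, and ICP27 mutants.

In each infection, measure genome amplification, viral gene classes, and tRNA. Score precursors separately, since the stable mature pool can hide a severalfold rise.

Next, measure total viral RNA in all samples, for which marker proteins are no substitute. Add spike-ins to equal quantities of total RNA before removing rRNA, having checked that rRNA is steady. Then calculate:

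Abundance = (viral reads ÷ spike-in reads) × 1,000,000

Dividing by library size would distort the comparison, because mutants shut off the host to different degrees.

Make a table of what each infection accomplishes. A single nonreplicating inducer, confirmed by genome qPCR and northern blot, disproves a strict requirement. Uniform failure leaves dependence plausible, but confounded unless some nonreplicating condition matches an inducer in viral RNA.

Finally, list the transcripts that every inducer expresses above the polymerase null, and compare existing deletions with their parental strains. Nonsense alleles will not serve, as they preserve the RNA and overlapping noncoding transcripts. If no candidate is needed and induction tracks abundance, adopt amount as a working hypothesis. Evidence for that explanation is thin and correlational, so check it in independent infections. Redundancy or a route peculiar to the mutant remains possible, and replication may still contribute normally.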